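A gene editor would naturally assume that a permanent, harmless edit keeps its frequency in a culture. Yet after delivery with the reagent polyethylenimine, the edited fraction can shrink. Edited cells probably took up the most toxic reagent and fall behind their neighbours.

In yeast, a CRISPR plasmid with two GAL1 promoters tends to give large colonies that are poorly edited. Recombination probably removes the burdensome editing genes while leaving the marker. Both populations seem to shift towards their least burdened members.

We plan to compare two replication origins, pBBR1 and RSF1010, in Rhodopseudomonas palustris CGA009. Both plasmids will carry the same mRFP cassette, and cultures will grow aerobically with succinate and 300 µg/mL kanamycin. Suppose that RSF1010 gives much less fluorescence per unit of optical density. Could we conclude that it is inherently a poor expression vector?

The comparison assumes that a costly addition survives growth, although cells without it can multiply faster.

| Part | Cultured cells | Yeast | This plan |
|---|---|---|---|
| Burden | Delivery reagent | Cutting and repair | Plasmid |
| Likely winners | Lightly dosed cells | Recombinants | Plasmid-free cells |
| What falls | Edited fraction | Editing frequency | Fluorescence |

Dark cells would dilute the signal, and we could discard a useful origin. The yeast escapers keep their marker, whereas ours would lack it, so a better antibiotic can help.

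The conclusion is therefore unsafe. In CGA009, kanamycin maintains pBBR1-mRFP as well as gentamicin does, but leaves RSF1010-mRFP below one copy per chromosome. Gentamicin holds that plasmid at dozens of copies, with several times the signal. Kanamycin's weaker killing may be responsible, though this is unproven.

Rebuild both plasmids for gentamicin and select at 300 µg/mL. Time the arrest of wild type, and look for survivors over ten days on drug-free plates. Then measure each plasmid by qPCR against a single-copy chromosomal gene, and compare fluorescence only when both ratios exceed one.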